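A droplet of plain agar offers a fruit fly no food, yet draws far more visits than water, for reasons unknown. Test a bait against water, and its ingredients may get credit for visits that agar would also earn.

Similarly, Gal4, a protein used to switch on genes in fly muscle, can itself shrink the muscle's response to packets of neurotransmitter. Comparison with wild flies blames the added gene. Both controls omit the carrier along with its contents.

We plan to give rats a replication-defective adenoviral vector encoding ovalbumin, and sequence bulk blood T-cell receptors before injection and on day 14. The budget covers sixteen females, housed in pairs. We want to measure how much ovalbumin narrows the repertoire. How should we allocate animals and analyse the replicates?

Here too, carrier and contents arrive together, so effects of the first can pass for effects of the second. The vector corresponds to the droplet or Gal4, and sixteen comparisons with baseline could yield a precise overestimate for ovalbumin.

In mice, limited evidence indicates that empty lentiviral vector can cut diversity roughly tenfold, as much as vaccine, even when ELISPOT cytokine assays overwhelmingly favour the antigen. For these rats that is a suspicion, which the design should test.

1. Split each pair randomly between vaccine and empty vector, matching production, dose, route and schedule.
2. Sequence everyone at both times and downsample to equal depth.
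3. Compare each rat's log fold change in diversity between groups, crediting ovalbumin only with the excess.
4. Also compare V/J segment usage and the share held by clones above 1%, which may discriminate better.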